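Molecules often owe part of their grip to whatever sits beside them. One small antibody recognises the DNA-packaging proteins H2A and H2B as a pair, yet ignores each alone. Testing them singly therefore rules out the real target. Whether the partner supplies contacts or shape is unknown, but a tidier test can evidently omit something essential.

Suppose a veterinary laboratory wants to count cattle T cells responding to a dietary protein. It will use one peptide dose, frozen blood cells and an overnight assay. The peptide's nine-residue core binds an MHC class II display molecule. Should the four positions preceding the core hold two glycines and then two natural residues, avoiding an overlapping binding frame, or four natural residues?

The glycine design preserves the centrepiece while swapping its neighbours, and any help they gave may go too. The core resembles the lone protein and its flank the absent partner, although here the likely result is a fainter response, with responsive cells undercounted.

In mice, on limited evidence, the natural third and fourth residues before the core can strengthen stimulation severalfold, probably by stabilising binding. Glycine only partly substitutes, and removing an overlapping frame may bring no compensation. Cattle need checking, so choose four natural residues by default, and titrate both designs against the longer original. Accept the substitute only if it repeatedly matches both the half-maximal dose and the peak response.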